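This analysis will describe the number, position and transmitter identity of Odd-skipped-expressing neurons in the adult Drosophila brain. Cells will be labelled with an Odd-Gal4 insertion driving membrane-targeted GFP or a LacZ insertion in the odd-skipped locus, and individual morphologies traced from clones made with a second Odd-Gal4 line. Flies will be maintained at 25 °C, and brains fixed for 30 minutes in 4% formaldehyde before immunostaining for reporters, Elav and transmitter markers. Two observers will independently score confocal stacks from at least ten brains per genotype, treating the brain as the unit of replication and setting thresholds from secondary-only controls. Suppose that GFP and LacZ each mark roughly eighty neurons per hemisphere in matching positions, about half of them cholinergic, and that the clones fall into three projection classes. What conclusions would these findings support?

Let's first ask whether the reporters could mark the wrong cells. Gal4 can miss or add cells, and stable β-galactosidase can outlast the expression that produced it. But to change our picture, two different insertions would have to make much the same error in both number and position. Shared local enhancers or persistence could do that for some cells, but wholesale misidentification is unlikely.

Could the labels or handling alter what we score? Membrane GFP outlines neighbouring somata and can blur their boundaries, but the matching LacZ count argues against a large counting error or GFP-induced cell loss. Formaldehyde can mask epitopes, yet 30 minutes at 4% is routine for fly brains and compatible with Elav and choline acetyltransferase staining. We might miss a few weakly stained somata, which would hardly change “about half”.

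We can conclude that the odd reporters identify a reproducible population of roughly eighty adult neurons per hemisphere, about half of them cholinergic, with at least three projection classes among the cells sampled by the second driver. That supports an anatomically and chemically mixed Odd population. It doesn't establish Odd's function or the neurons' connectivity, and cell-for-cell identity between reporters would require double labelling.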